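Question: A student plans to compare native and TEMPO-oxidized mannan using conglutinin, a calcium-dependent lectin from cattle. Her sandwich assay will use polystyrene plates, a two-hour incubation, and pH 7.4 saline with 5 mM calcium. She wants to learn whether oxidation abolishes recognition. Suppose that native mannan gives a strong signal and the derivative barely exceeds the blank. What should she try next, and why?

Model answer: Her comparison samples only one value of a condition on which performance depends. Different candidates can respond differently to such a condition, so apparent failure may reflect where the test was run. In platelet tests with the activating peptide TRAP, for example, a calcium-containing diluent can look worse than saline in freshly drawn blood but better after half an hour, for unknown reasons.

The resemblance is one of logic only. Her unvaried condition is calcium concentration, and the risk is declaring recognition abolished when it is partly suppressed by the buffer.

For human mannan-binding lectin, 5 mM calcium can exaggerate the weakness of carboxylated mannan, even when the carboxylates are far too few to deplete it. At least 30 mM gives an incomplete recovery. Lectins differ, so this is a lead for conglutinin and needs its own test.

She should titrate both polymers at 5, 30 and 100 mM calcium, maintaining each level at every stage. She should include blanks and confirm that EDTA in excess of calcium removes the signal. If the derivative's curve rises while the native curve is unchanged, recognition survives, and she should measure the residual gap where the improvement ends.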